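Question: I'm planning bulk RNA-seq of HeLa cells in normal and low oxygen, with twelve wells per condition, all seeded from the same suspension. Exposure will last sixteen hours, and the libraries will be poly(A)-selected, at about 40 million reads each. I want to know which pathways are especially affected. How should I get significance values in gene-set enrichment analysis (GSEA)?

Best answer: Most people would worry about having enough samples to permute, but twelve per group is plenty.

I would look instead at your reliance on a ratio whose denominator varies for reasons of its own. Anything that shifts such a number gets read as the thing you meant to measure. Wheat researchers meet this when an infrared water index rates one side of a leaf wetter than the other, probably because it also picks up structure or composition.

GSEA divides each gene's difference in means by its summed standard deviations. Wells from one suspension may differ by little more than counting noise, which is proportionally smallest for abundant genes. At an extremely low dispersion of 0.001, a doubling scores about 3 at 100 reads but 10 at 10,000. At 0.1, both score about 1. Label shuffling destroys the extreme scores, so a few abundant responders can make an average pathway look special.

Sample permutation can therefore give false enrichment despite your twelve replicates. Get dispersions from edgeR first, then boxplot the scores by mean count, 1,000 genes per box. Permute samples if the spread is flat and dispersions are mostly over 0.1. If it fans out steadily, use preranked GSEA on every expressed gene, with unweighted scoring and gene-set permutation. That method overlooks gene correlation, so test your important hits with camera too.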